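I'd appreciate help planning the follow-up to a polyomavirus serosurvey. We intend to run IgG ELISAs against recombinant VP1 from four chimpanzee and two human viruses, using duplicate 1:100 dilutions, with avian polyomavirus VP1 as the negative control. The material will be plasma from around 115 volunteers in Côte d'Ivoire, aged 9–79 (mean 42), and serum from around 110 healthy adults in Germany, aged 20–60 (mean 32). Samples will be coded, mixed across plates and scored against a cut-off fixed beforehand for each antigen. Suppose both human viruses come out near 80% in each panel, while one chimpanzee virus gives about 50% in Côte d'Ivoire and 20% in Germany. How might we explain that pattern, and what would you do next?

Let's begin at the collection tube, because one panel contains anticoagulant and fibrinogen and the other doesn't. EDTA or citrate can bind the calcium that stabilises VP1 particles, and heparin can bind some VP1 proteins. After a hundredfold dilution, though, little remains, and masking is likelier than extra signal. Liquid citrate also dilutes IgG slightly, which works against our difference. These are poor candidates for a 30-point excess on one antigen.

Then we have storage, plastic, blocker and conjugate. Freeze-thawing can make IgG sticky, higher total IgG can raise background, and antibodies can recognise blocking protein or expression-host residues. Those effects should also lift avian VP1 and the other chimpanzee antigens, assuming similar preparation. The matching human results are reassuring, although strong positives are less sensitive to background. A quiet avian control would largely settle this, and mixing samples across plates already handles washing and substrate timing.

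Now let's put age on the board. If steady exposure gives 20% by age 32, it gives roughly 25% by 42. Reaching 50% would take about a century at that rate. Polyomaviruses are also commonly acquired in childhood, so age probably explains a few points at most. Our gap has a rough 95% interval of 18 to 42 points.

The likeliest explanation is therefore a real difference in exposure to this virus or an antigenic relative. With one in five Germans positive, a human-circulating relative is more plausible than chimpanzee contact alone, though zoonotic exposure could contribute in Côte d'Ivoire. Next we would confirm the gap among those aged 20 to 60 and inspect the avian absorbances. We would then preadsorb positives with the same chimpanzee VP1, its closest known human relatives and avian VP1. If only the chimpanzee protein removes the signal, we would collect contact histories and use broad-range PCR and sequencing on urine, stool, skin and oral samples to find the virus.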